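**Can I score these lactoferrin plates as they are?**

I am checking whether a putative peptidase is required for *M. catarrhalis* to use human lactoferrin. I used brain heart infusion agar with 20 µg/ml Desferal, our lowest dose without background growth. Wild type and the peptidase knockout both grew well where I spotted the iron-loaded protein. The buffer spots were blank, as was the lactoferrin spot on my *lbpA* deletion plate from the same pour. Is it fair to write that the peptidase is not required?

Yes, it is. The lowest dose that clears the background causes trouble when cells can still get iron at the spot without the receptor. That can happen with transferrin at 20 µg/ml, and it hides the effect of losing an essential gene. Your *lbpA* deletion lacks the lactoferrin receptor and did not grow, so your patches do depend on that receptor. This fits with lactoferrin holding its iron more tightly.

Go ahead and score them. For a figure, collect five or six replicate patches per strain, suspend each in 1 ml of buffered saline, and compare their OD600 values. Show the *lbpA* strain next to the other two so that readers can see the baseline.

You can then write that the peptidase is not required for LbpA-dependent growth on lactoferrin under these conditions. Stronger chelation might uncover a supporting role, but you do not need it for that claim. Your knockout already grows where a strain without the receptor cannot.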